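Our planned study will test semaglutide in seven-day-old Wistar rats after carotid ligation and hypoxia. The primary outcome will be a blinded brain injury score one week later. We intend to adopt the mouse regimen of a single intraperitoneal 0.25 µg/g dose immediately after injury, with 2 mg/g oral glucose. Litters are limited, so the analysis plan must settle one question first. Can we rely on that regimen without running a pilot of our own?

No. The regimen prevents hypoglycaemia and protects the brain in ten-day-old CD1 mice, but it has not been established for younger animals of another species. Semaglutide can lower glucose quickly and for a day or more in injured pups, and an unsuitable dose can make it look ineffective. Injury scores alone would not distinguish a poor regimen from a poor drug. We will therefore proceed as follows.

1. In a pilot, we will randomise injured rats within litters to the proposed regimen or to vehicle plus the same glucose. Supplementation will begin at the injection.

2. We will measure blood glucose in both arms at 30 minutes, 2 hours and 24 hours, using uninjured littermates to define normal values for this age. We will also record weights and deaths.

3. If glucose is lower with semaglutide, we will first try a smaller dose with further glucose, timed by the readings, and repeat the measurements to confirm correction. We will change both because high exposure might also cause harm, such as dehydration, that glucose alone might not repair.

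4. If both injured arms are equally low, we will examine the injury procedure and the pups' feeding before going further.

5. If glucose is normal but treated pups sicken or die more often, we will look for other toxicity. If it is normal and they do well, we will carry that regimen forward.

6. The main study will compare semaglutide plus glucose with vehicle plus glucose, accounting for litter and retaining the same three blood readings.

7. Deaths will be reported for each arm. We will analyse scores once with dead pups assigned the maximum and once in survivors only, since mortality can hide protection in an overall average.

8. If scores show no benefit despite normal glucose, we will investigate toxicity, drug exposure, treatment timing and statistical power.

The first litters will go to the pilot, and its readings will set the dose for the main study.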